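T7 endonuclease I can cut Holliday junctions made at inverted repeats by hyperactive telomere resolvase mutants mainly into single arms. If you expect only the textbook two-arm products, you will mispredict the main bands and may reject a real junction.

Breaking the site's central symmetry does not reliably prevent this, so do not treat an inverted repeat with only an asymmetric centre as an ordinary asymmetric junction. One asymmetric position leaves the products essentially unchanged. With three, the same site can give clear two-arm products or mainly single arms, for unknown reasons, possibly differences in mutant or digest.

The nuclease probably cuts all four strands. The junction's symmetry may encourage this, but overdigestion after normal resolution could give the same fragments.

The pattern holds for several hyperactive TelA mutants and persists after gel purification, but it shouldn't be assumed for other sites or nuclease doses. In a similar system, allow for both outcomes by default:

1. Measure the distances a and b from the site's centre to the ends of the linearized DNA. Predict single arms at a and b, and two-arm products at a + b, 2a and 2b.
2. Gel-purify each slow species after restriction digestion, because unreacted substrate hides the a + b product.
3. Digest each separately and run a native agarose gel. A workable recipe is 3 units of T7 endonuclease I at 30 °C for 2 to 10 minutes.
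4. Include junction without nuclease and unreacted linear substrate with nuclease. Confirm that your mutant does not perform ordinary telomere resolution, which also gives a and b. If a control shows arm-length fragments, find their source first.

In any system, single arms reveal nothing about the orientation in which the sites paired. If you need orientation, first digest purified junction with 3, 0.3 and 0.03 units, sampling at about 0.5, 2 and 10 minutes. If two-arm products precede single arms, a milder digest is the first thing to try. Before relying on an asymmetric centre, compare it with the symmetric one using your mutant and identical digests.

Much of the usual reading still applies. Nuclease-dependent loss of a slow band, with linear DNA left intact, supports a branched junction whichever products appear. Clear 2a and 2b bands with clean controls show that like arms were joined.

If two-arm products dominate, use the textbook interpretation. If controls are clean and single arms dominate even while some junction remains uncut, accept them as junction products and determine orientation another way.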